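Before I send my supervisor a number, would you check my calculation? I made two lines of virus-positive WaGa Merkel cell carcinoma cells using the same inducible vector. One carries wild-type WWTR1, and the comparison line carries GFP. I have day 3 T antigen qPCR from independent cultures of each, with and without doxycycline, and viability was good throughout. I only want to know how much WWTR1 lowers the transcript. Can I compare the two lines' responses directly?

Subtract the comparison line's log2(induced/uninduced) from that of the WWTR1 line, and report the difference with a confidence interval and a two-sided test. A value of −1 means the transcript was halved.

A direct comparison can exaggerate repression when the baseline is TEAD-binding-defective WWTR1 or YAP1, because those mutants can raise T antigen in this cancer while the wild-type proteins lower it. Your baseline is induced GFP in the same vector, so that problem does not arise. Go ahead with the calculation as you planned it.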